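A cleavage assay is meant to tell you whether a drug traps a topoisomerase enzyme on broken DNA. You find the dose giving half-maximal breakage. But half of what? A resistant enzyme's maximum can collapse, leaving that dose looking normal. Whenever a benchmark is free to shift, a relative number can conceal what happened.

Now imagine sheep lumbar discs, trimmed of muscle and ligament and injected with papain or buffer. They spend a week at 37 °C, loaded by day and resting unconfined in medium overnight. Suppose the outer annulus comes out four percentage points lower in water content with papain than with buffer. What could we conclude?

Again we have only a relative number, and either side could have produced it. The buffer discs are our benchmark, as the maximum was for the enzyme. If soaking raises their water content, we will blame papain for drying tissue that hasn't dried.

So far, then, we know only that the groups differ. In cattle, control outer annulus can swell while papain-treated annulus stays near its native level. Reports are mixed, and in sheep this is a suspicion to check. Allocate discs from the same animals to day 0, standardize washing, and weigh their outer annulus fresh and freeze-dried. Treated below day 0 supports dehydration. Controls above day 0 indicate swelling. If you see both, report both.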